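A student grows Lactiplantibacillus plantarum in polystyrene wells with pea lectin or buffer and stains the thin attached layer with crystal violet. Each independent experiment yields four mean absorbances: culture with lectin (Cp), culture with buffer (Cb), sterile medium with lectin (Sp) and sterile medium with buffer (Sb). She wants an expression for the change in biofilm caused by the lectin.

Build each reading from its sources. Plastic and medium give Sb. Untreated biofilm adds B, so Cb = Sb + B. Lectin without cells adds I, so Sp = Sb + I.

In culture, lectin changes the biofilm signal by E and also contributes background. That background need not equal I, since bacteria might, for example, occupy the surface. Call it fI, giving Cp = Sb + B + E + fI.

Using Sb as a common blank yields D = Cp − Cb = E + fI.

Using separate blanks yields (Cp − Sp) − (Cb − Sb) = E − (1 − f)I.

With positive I, the second expression is correct only when f = 1. For smaller f, an inactive lectin appears inhibitory. If Sp clearly exceeds Cp, then f = 1 would require negative biofilm, which is impossible.

She should therefore test D across experiments and report I separately. These readings do not determine f, but assuming it lies between zero and one places E between D − I and D, apart from sampling error. A clearly negative D thus supports inhibition, whereas a positive D below I needs confirmation by microscopy.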